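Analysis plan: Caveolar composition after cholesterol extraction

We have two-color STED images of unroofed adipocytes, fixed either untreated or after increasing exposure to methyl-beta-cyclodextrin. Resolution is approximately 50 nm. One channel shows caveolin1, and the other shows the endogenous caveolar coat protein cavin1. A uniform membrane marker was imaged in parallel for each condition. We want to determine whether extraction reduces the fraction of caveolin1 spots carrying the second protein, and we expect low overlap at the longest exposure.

We will score every caveolin1 spot by one rule across all conditions, counting it as positive when above-background cavin1 lies within 75 nm of its center. Occupancy will be positive spots divided by all spots on each membrane sheet.

The existing two channels are sufficient. Low overlap is ambiguous when the protein might belong to clathrin structures, which often adjoin caveolae and must then be labeled separately. Here the protein is cavin1, an established part of the caveolar coat that does not concentrate on clathrin. Neighboring clathrin therefore supplies no competing signal.

We will estimate chance overlap by randomizing positions within each sheet and will score the membrane marker identically. Treatments will be compared with independent cultures as replicates, and the analyst will be blind to condition. Caveolin1 spot density will be reported alongside occupancy.

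A reproducible decline will be read as a smaller share of caveolin1 spots carrying detectable cavin1. We will draw no conclusion about curvature, because both proteins can mark flat and curved structures.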